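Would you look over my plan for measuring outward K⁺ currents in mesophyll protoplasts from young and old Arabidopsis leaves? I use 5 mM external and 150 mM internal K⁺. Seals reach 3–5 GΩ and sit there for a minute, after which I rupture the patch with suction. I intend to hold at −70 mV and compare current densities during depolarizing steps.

Your −70 mV hold is reasonable. Negative holding becomes a concern when leaf protoplasts slip into whole-cell mode before a gigaseal exists. Those cells often develop increasing inward current and die, so they are better left to settle at 0 mV. Yours have a stable seal of several gigohms before you rupture the patch, so use the conventional protocol.

1. After break-in, hold at −70 mV and allow the same few minutes for equilibration in every cell.
2. Measure capacitance and series resistance, and compensate the latter.
3. Step from −80 to +80 mV in 20 mV increments, long enough for the outward current to approach a plateau.
4. Return to −70 mV between steps until the tail current has fully decayed.
5. Estimate linear leak over a range where the channels are closed, and subtract it.
6. Correct voltages for the junction potential, and divide steady currents by capacitance.

Recheck access at the end, and sample both leaf ages from several plants so that one preparation cannot decide the comparison.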